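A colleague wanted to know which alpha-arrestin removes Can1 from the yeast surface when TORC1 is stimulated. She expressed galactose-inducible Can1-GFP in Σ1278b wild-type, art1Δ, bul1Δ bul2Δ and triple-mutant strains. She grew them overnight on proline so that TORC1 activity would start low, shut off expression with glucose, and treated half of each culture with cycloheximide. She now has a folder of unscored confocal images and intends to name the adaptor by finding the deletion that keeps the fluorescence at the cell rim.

The strains are suitable, but she should repeat the experiment on ammonium. On proline, cycloheximide internalises Can1 even without Art1, Bul1 and Bul2, so her images could lead her to dismiss all three. That behaviour rests on limited data and has no known mechanism, though she can check it with her triple mutant on both media. She does not need the low baseline, because cycloheximide raises TORC1 activity above its level on ammonium.

1. Grow the strains, plus an Rsp5-deficient control, in minimal medium buffered to pH 6.1, with 10 mM ammonium sulfate as the only nitrogen source.
2. Leave out arginine, lysine and histidine, and complement auxotrophies genetically. Arginine transport exposes Can1's Art1 recognition site, and the other two may also make the response look Art1-dependent.
3. Induce with galactose, then add 3% glucose an hour before treatment so that existing Can1-GFP reaches the surface.
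4. Give 50 µg/mL cycloheximide for three hours, keeping untreated controls. Give separate samples 5 mM arginine as a positive control for Art1.
5. Draw two concentric ellipses per cell, one including and one excluding the plasma membrane. Divide the mean intensity between them by the mean inside the inner one. A drop relative to untreated cells indicates endocytosis.
6. Immunoblot 30-minute samples for faint, slower-migrating ubiquitin conjugates, which should disappear without the responsible adaptors. Confirm TORC1 stimulation by a rapamycin-sensitive Npr1 mobility shift.

She should expect loss of Bul1/2 to nearly eliminate the response and loss of Art1 to matter little. Cycloheximide may also inhibit recycling, so she should not credit vacuolar delivery to TORC1 alone.

If she must keep proline, she should stimulate with ammonium instead, using ypt6Δ strains to stop Can1 returning to the surface. Deleting YPT6 while keeping proline and cycloheximide would not solve the problem.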